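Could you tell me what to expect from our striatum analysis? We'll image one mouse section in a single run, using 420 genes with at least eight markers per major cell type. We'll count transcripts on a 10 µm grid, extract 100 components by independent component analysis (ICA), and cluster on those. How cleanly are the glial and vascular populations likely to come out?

Batch effects are the usual worry with ICA, but one section in one run leaves you no batches to reconcile.

I'd look instead at how thinly you are spreading the measurements. To discover that several features form a set, an algorithm has to watch them rise and fall together across samples. When each sample contains only a few detections, chance largely decides which members show up, and the set can come apart.

Here the samples are grid squares, and the sets are your markers. Having eight endothelial genes on the panel helps little if a sliver of vessel registers only one or two. This is probably why 10 µm brain bins, with panels like yours, produce many components dominated by an individual gene. Expect poorer clustering too. You might blame the panel for populations that it could have identified perfectly well.

Bins needn't match cells. At about 40 µm, ICA still picks out microglia, astrocytes and endothelium as multigene signatures, so make that your starting point. Then repeat the fit at widths from 10 to 90 µm. Convert each component's loadings to z-scores, count genes with |z| ≥ 3, and plot the fractions of components with one such contributor and with at most three. Don't choose by kurtosis, which rises as bins shrink even while the components lose meaning. Take a width well above the steep climb in those fractions, and confirm before clustering that each expected population has several coherent markers.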